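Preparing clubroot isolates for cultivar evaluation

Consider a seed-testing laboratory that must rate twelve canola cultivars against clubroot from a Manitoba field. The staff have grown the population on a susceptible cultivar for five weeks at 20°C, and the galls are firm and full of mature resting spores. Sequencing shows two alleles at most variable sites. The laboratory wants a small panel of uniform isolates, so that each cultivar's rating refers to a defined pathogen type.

The practical starting unit is one infected root cell. A single spore would seem safer, but most single-spore inoculations fail. A cell supplies thousands of spores and infects most of the time. Those spores might be expected to carry the gall's diversity with them, yet the resulting isolate is usually nearly pure. The likely explanation, still unproven, is that one genotype dominates each cell.

Cells are freed by a 90-minute digestion in protoplast buffer containing 1% cellulase and 0.5% pectolyase. Only intact cells without internal boundaries are chosen, and each is washed until no stray spores are visible, since these could introduce other genotypes. Each is then gently disrupted with beads in 100 µL of water and applied to its own pot of three six-day-old susceptible seedlings.

Five weeks later, purified spores are sequenced to at least 40×. Heterogeneity equals mixed SNPs divided by all called SNPs, and a value above about 1% calls for re-isolation. Several passing isolates make up the panel. The method is untested on frozen, decayed or directly field-collected galls.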